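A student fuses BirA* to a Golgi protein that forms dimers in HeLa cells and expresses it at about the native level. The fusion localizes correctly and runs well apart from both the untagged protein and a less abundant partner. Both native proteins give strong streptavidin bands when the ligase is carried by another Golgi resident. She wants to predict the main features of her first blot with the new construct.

The usual prediction is appropriate here. It fails when a protein accepts biotin poorly, as Dictyostelium γ-tubulin does, because even a ligase fusion can then be fainter than its neighbors. Both of the student's proteins, however, are already known to label well when a ligase is nearby. She can therefore reason from amount and proximity.

The fusion will probably give the strongest specific band, since every copy is attached to the enzyme. Untagged copies that pair with it should also be clearly labeled. The scarcer partner should give a weaker band if it comes within roughly 10 nm of the ligase. This is an expected order, with no numerical ratios implied.

She should run the sample beside a ligase-only control to identify nonspecific labeling and naturally biotinylated proteins. Antibody strips cut from the same membrane will let her assign the bands. A dominant fusion with specific labeling of the other two can be read in the ordinary way, as evidence of proximity without proof of direct binding. No additional construct is needed before she proceeds.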